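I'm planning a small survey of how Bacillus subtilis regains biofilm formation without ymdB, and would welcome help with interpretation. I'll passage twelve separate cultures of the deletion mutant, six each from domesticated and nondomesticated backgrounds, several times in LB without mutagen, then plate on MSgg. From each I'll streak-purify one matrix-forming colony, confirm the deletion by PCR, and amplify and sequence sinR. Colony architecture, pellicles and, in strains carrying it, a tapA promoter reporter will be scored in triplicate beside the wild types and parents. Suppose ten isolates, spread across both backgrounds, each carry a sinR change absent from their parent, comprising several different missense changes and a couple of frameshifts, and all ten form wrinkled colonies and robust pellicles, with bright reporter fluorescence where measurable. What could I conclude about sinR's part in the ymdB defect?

I'll follow a suppressor from its origin to the sequence read. It arises spontaneously, persists or spreads in LB, gets picked on MSgg because it makes matrix, and is purified with its whole genome. PCR confirms that ymdB is still absent, but sequencing only sinR leaves every other change unseen.

Could one of those be the real cause? Then sinR changes would have to be passengers in ten separate cultures. Without mutagen, I'd expect roughly a few mutations per thousand genome replications, so well under one passenger per lineage over perhaps a hundred generations. Since sinR occupies less than a ten-thousandth of the genome, repeated chance hits are implausible. Different alleles in both backgrounds also exclude a single pre-existing variant. The frameshifts point to loss of function, which fits SinR's repression of the eps and tapA operons, and the bright reporter connects that loss to matrix transcription.

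What gets left behind? Passaging favours fit variants, and picking one conspicuous colony favours strong suppressors. Weaker routes could be missed, so ten of twelve describes this screen, but that doesn't weaken the link to sinR.

I would conclude that losing or reducing SinR function is the predominant route to restored biofilm formation under these conditions in both backgrounds, and that the ymdB defect depends on functional SinR repressing matrix genes. This doesn't show that YmdB acts directly on SinR, or that normal regulation has returned, since removing a repressor can bypass the defect. Reconstruction would confirm any particular missense allele, but the overall conclusion stands without it.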